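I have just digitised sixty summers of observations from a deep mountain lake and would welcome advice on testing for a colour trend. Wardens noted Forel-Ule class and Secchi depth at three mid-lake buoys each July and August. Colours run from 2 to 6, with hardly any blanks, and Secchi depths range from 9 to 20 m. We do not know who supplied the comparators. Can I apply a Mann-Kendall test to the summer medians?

Your shallowest Secchi depth is 9 m, so this lake was clear at every visit. That matters because old colour records sometimes rest on the Forel set alone (1-11), with the Ule set (12-21) added later and without notice. In brown, turbid water, that switch imitates browning. One would then inspect each year's samples with Secchi depths of around 2 m or less, and exclude periods missing the expected readings of 12 and above.

You have no such samples, and your colours stop well short of 11. A Forel-only comparator and a complete one both cover everything your wardens saw. The absence of high classes is therefore natural and gives you no reason to remove any years.

Go ahead with all sixty summers. Check for copying errors, calculate the medians with the buoys and months evenly represented, and plot them. Use Mann-Kendall with a correction for ties, since you have only five classes, and allow for serial correlation if present. Report tau and its significance, with the Secchi trend alongside for context.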